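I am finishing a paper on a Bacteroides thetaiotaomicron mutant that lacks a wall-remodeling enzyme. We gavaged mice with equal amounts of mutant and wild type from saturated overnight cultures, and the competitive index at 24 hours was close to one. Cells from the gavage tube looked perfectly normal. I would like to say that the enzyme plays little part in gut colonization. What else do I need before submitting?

Your dose and your micrographs both came from saturated cultures. Wall mutants can look healthy then despite being deformed during growth, which may hide a large colonization defect. How often this happens is unknown, so image growing cells in the same medium. Then run exponential and stationary competitions side by side, matching viable doses and handling. Divide each mouse's recovered mutant/wild-type ratio by its own inoculum's plated ratio, and compare the logs between groups. Keep your conclusion, for this model at 24 hours, only if both indices stay near one.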